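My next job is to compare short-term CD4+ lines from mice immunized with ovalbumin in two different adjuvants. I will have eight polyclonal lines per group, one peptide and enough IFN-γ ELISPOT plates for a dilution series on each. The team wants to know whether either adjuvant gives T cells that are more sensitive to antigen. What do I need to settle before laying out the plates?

Calling the adjuvants equivalent from matching EC50s could hide a low-dose difference. Gag293-specific lines from HIV controllers share treated patients' EC50s yet respond to much less peptide, probably through a high-avidity minority. I don't know whether mouse lines do this, so I'll look.

I'll dilute until every line reaches background, recording EC50 and the lowest dose giving at least twice background. Bigger responses stay positive further down, so I'll also subtract background and divide each curve by its maximum. If a gap remains, I'll report it beside EC50. Otherwise I'll use EC50 and report response size separately.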